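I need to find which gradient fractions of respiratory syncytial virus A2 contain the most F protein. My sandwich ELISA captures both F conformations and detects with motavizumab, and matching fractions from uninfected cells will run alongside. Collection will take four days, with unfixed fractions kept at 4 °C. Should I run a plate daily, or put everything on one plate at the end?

**Best answer:** Cell debris is the obvious worry, but your uninfected fractions will reveal that background.

The wait is more interesting, since unprotected proteins can lose their original form before measurement. HIV envelope trimers, for instance, can lose antibody binding within days in one warm adjuvant, for unknown reasons. On unfixed A2, prefusion F refolds and is almost gone after three refrigerated days.

That misleads only if the assay distinguishes the earlier form from the later one. Your capture antibody and motavizumab both accept either, so refolded F still counts.

Use one plate at the end, which also avoids variation between plates. Titrate each fraction against one standard and rank them by total F. This question needs neither same-day testing nor fixation.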